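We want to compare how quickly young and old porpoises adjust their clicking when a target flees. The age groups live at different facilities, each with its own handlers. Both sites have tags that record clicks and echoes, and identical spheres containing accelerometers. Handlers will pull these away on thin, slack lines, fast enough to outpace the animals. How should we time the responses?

Each group will get its stimulus through a separate flexible linkage. Such linkages start moving before they deliver a noticeable change, and if that interval is counted, a difference between rigs can pass for a difference between subjects.

In your case the accelerometer will feel the line snap straight and the sphere twist, while the porpoise, receiving virtually the same echo, probably detects neither. The interval can be about 100 ms, comparable to the whole latency. Starting from acceleration would make both groups look slow, and extra slack at the older animals' site could be reported as ageing.

Have both teams work from each animal's echogram, plotting echo range against click time. They should mark zero at the bottom of the V, where the sphere begins to draw away, and apply one rule for rejecting blurred turns. Then find the first 50 ms bin in which click intervals lengthen more often than chance predicts. Use the accelerometers to check that pulls are comparably strong at the two sites, removing gravity and taking the root mean square over 500 ms from the first transient.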